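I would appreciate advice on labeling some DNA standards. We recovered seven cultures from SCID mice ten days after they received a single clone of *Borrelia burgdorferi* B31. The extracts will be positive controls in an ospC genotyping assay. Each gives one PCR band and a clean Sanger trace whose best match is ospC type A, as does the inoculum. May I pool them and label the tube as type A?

Yes, once you have finished the ordinary sequence review. A day-10 SCID harvest would be a concern if you were typing the vmp expression locus of *Borrelia hermsii*. Silent gene copies replace the sequence there spontaneously, so a clone can become a mixture without any antibody selection.

Your target is ospC in *B. burgdorferi*, a single-copy gene with no such cassette-switching system. This species does vary its vlsE locus, but that does not change its ospC genotype. Changes in how much OspC protein it makes will not affect a DNA standard either. Proceed as follows.

1. Confirm that the extraction blank and the PCR control without template were negative, and that every extract can be traced to its mouse and culture.

2. Trim the poor-quality ends of the reads. Make sure the remaining sequence covers the region your assay uses to assign types, and read the opposite strand wherever coverage is weak.

3. Align all seven sequences with the inoculum and the B31 reference. Accept clean matches as type A. If a base disagrees, look at the chromatogram and repeat that PCR before drawing a conclusion.

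4. Measure the DNA concentration of each accepted extract and combine the amounts you need. Save a little of each separately so that any later contamination can be traced.

5. Run a dilution series of the pool through your genotyping assay. Choose a working concentration that amplifies reliably and gives the correct call.

6. Freeze small aliquots labeled with the strain, genotype, concentration and date, and store them away from your PCR setup area.

You do not need new mice, an earlier collection or sequencing of individual amplicon clones. With a clonal starting population and a stable locus, your clean matching traces support the type A label.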